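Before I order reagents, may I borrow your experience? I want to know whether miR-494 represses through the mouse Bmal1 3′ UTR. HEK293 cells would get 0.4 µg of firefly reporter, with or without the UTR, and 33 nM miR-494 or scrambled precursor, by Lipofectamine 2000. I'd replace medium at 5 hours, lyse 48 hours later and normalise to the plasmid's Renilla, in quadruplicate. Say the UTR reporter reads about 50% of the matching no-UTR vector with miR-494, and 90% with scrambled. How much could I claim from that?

Let's begin with what the luminometer sees: light from active firefly enzyme, divided by light from Renilla made off the same plasmid. That largely cancels differences in delivery and cell number, leaving anything that changes one enzyme relative to the other.

Could attaching the UTR lower firefly by itself? It could, through HEK293 microRNAs or altered transcript stability. But suppose our added miR-494 did nothing. The UTR would impose the same penalty with either precursor, and we would read about 90% in both. To explain our result, that penalty would have to be 50%, and the scrambled arm measures it at about 10%.

Could miR-494 instead act on the promoter, the luciferase coding sequence or Renilla? Those are all present in the no-UTR vector too. Provided "matching" means that this vector received the same precursor, such effects divide out. General competition for the silencing machinery should be broadly shared with the scrambled precursor, and would tend to relieve repression anyway.

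What remains is that miR-494 might alter another regulator of this UTR during the 48 hours. Direct pairing is the simpler explanation if there is a good seed match, but these four conditions cannot separate the two. Also, 33 nM precursor probably gives far more miR-494 than cells normally contain, so we are measuring what it is capable of doing.

We can therefore claim that added miR-494 represses a reporter through the mouse Bmal1 3′ UTR in HEK293 cells. The size is 50 divided by 90, or about 0.56 of control, which is roughly 45% repression. The design is sound, so go ahead and order. If we want to say "directly", we add a UTR with the predicted seed site mutated and look for loss of repression. Claiming physiological regulation would require inhibiting endogenous miR-494 in mouse cells and measuring Bmal1 itself.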